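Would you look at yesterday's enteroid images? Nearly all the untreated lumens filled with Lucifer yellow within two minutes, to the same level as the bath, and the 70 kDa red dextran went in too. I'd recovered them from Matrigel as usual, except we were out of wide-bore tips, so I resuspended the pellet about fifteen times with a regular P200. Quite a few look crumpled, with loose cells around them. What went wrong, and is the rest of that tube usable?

The P200 almost certainly tore them. Entry of 70 kDa dextran that quickly means physical holes, which fits the crumpling and loose cells. I wouldn't use that tube for permeability, but if it's still viable, replate it in Matrigel with 10 µM Y-27632, since fragments usually regrow.

For the next prep:

- Cut a P1000 tip to a 2 to 3 mm opening with a sterile blade and coat it with 1% BSA.
- Let cold recovery solution dissolve the Matrigel, settle by gravity or spin at about 100 g, and resuspend with two or three slow strokes.
- Test an aliquot with both dyes first. Most lumens should exclude the dextran. In some differentiated basal-out cultures, intact enteroids pump Lucifer yellow inward, so if it alone builds up, check that it stays after washout and falls with EDTA.

If gently handled ones still fill with dextran, shorten the cold step or assay them in the gel.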